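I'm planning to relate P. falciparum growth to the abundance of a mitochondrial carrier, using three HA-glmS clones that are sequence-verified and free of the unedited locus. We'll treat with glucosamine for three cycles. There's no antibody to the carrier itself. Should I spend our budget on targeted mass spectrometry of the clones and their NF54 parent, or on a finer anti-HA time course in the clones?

Leftover wild-type parasites are the familiar worry, but your genotyping excludes them.

The weakness of the time course is that its assay sees only modified material. Such an assay can never tell you what the modification itself did, because the original gives no signal.

Anti-HA would thus define your untreated clones as normal, whatever they contain. Yet inserting HA-glmS can, by an unknown mechanism, raise expression enough that a 70% knockdown leaves about three quarters of the parental amount. You would overestimate the parasite's tolerance of carrier loss. Whether your locus shifts, or which way, can't be predicted.

Buy the mass spectrometry. Choose peptides shared by the tagged and native carrier, and measure stage-matched parent and clones, with and without glucosamine, in three biological replicates. Follow growth in those same four arms. Express each normalised protein level as a fraction of the untreated parent's, and plot growth against that.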